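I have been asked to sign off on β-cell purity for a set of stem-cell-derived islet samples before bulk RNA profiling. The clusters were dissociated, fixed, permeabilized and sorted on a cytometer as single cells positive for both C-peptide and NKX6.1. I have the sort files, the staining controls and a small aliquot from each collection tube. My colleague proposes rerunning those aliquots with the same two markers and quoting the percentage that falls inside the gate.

Is there a likely passenger that these markers would leave unexplained? I would worry about δ cells after CD26 depletion and CD49a bead capture, because that surface selection can collect them with β cells. Labs report mixed outcomes with it, so anyone using those beads should check with insulin and somatostatin.

These samples, however, were picked one cell at a time for C-peptide and NKX6.1. There was no CD49a capture, and an insulin-negative δ cell does not meet the gate. That route to carryover is absent, and ordinary sorting errors will show up on reanalysis. My colleague's proposal is right.

I will rerun each aliquot at the original settings, confirm the thresholds against the staining controls, and collect a few thousand events. After excluding debris and confirming that doublets are rare, I will divide double-positive singlets by all singlets. That percentage goes in the report as post-sort purity, with the markers named. Samples that meet our usual threshold can go on to RNA extraction without extra staining.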